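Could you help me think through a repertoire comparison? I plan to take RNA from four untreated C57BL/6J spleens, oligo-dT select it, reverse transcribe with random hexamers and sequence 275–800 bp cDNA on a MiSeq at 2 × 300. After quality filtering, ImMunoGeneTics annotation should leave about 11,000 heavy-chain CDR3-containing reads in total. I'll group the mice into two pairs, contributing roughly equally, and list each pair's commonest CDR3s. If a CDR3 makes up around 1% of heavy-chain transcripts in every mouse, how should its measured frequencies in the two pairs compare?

Oligo-dT selection followed by random priming samples heavy-chain transcripts roughly in proportion to their abundance, without the uneven amplification of a V-gene primer mix. Only a small share of fragments will span a CDR3, but your 11,000 reads already reflect that loss. Each pair therefore supplies about 5,500 draws from its transcript pool, and any sequence-specific bias in priming or annotation should affect the same CDR3 similarly in both.

The question is whether that depth is too shallow, given that a spleen contains millions of different rearrangements. It would be for rare sequences, which will appear once or be missed, leaving little overlap between the pairs overall. A CDR3 at 1%, however, should give about 55 reads per pair, with a sampling standard deviation of about 7 reads. For PCR duplicates to widen that much, the library would have to come from very few molecules, which is unlikely with the RNA a spleen yields. Unequal contributions within a pair also make no difference when both mice carry the sequence at the same frequency.

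The two measured frequencies should therefore be similar, each falling between roughly 0.75% and 1.25% about 95% of the time. They will typically differ by roughly 0.1 to 0.2 percentage points, and seldom by more than 0.4. The CDR3 should be clearly detected and among the commonest in both pairs, although its exact rank may differ.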